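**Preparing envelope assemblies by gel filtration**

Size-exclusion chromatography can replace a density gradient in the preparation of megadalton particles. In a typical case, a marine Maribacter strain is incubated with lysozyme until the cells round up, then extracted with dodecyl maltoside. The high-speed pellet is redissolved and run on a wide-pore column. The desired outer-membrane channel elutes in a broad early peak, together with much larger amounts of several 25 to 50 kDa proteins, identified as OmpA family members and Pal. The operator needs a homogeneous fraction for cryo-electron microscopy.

The telling detail is that all the abundant contaminants share a peptidoglycan-binding domain. Their early elution suggests that they are riding on pieces of undigested wall. Rounded cells do not exclude this, because a wall can fail mechanically long before it is fully digested. A column cannot resolve such particles from a channel of similar size, so they must be taken apart beforehand.

Lyse the cells directly in detergent, clarify, and collect the large material at about 140,000 × g for 40 minutes. The wall is now accessible. Disperse this pellet in 50 mM Tris pH 7.5 containing 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA and protease inhibitors, and digest with 0.5 mg/mL lysozyme at 37 °C for 15 minutes. Centrifuge again at the same speed, remove the supernatant with its liberated proteins, and redissolve the pellet for the column.

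Support for this order is qualitative and comes from one species. Check it by processing half the cells each way and examining the early peaks by SDS-PAGE.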